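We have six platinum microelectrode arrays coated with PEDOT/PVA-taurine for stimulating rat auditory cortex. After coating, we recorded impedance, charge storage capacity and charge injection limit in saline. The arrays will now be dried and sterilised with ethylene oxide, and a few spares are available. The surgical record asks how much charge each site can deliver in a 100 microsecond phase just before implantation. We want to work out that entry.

Copying the fabrication value would probably overstate the available charge, because drying and ethylene oxide sterilisation tend to lower this coating's charge injection limit (CIL).

Consider how the number arises. A current I flowing for time t delivers charge I × t. The recorded voltage contains an immediate resistive step, called the access voltage, plus electrode polarisation. The limit is reached when polarisation hits −0.6 V against Ag/AgCl. For that limiting current and geometric area A:

CIL = I × t / A.

CIL therefore counts only charge that the coating, in its present condition, can exchange within one brief pulse. Storage capacity comes from a slow sweep, so it can initially look preserved while CIL falls. It follows that you must pulse the processed coating.

1. Confirm that the initial readings followed 24 hours in buffered saline, and repeat them if they did not.
2. Dry, sterilise, aerate and fully rehydrate the arrays. Only dry and rehydrate the measured spares, to separate the effect of drying.
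3. Repeat all three measurements identically. For CIL, apply charge-balanced biphasic pulses with 100 microsecond phases. Subtract the access voltage from the voltage ending the cathodic phase, and raise the current until the result reaches −0.6 V.
4. Average the sites within each array and divide after by before. **Base the surgical entry and its tolerance on the sterilised values.**
5. Insert test arrays into 0.6% agarose at 2–6 mm/s, measuring in place and after removal. Expect little change from the sterilised baseline.
6. Inspect for detachment, which good readings cannot exclude. Agarose can miss failures, so prefer low-swelling coatings, insert them dry and avoid reinsertion.
7. Recheck polarisation after implantation at the intended pulse width, since saline does not establish tissue limits.

Evidence for the loss is limited and its cause is unproven. No established correction factor can replace your own paired readings.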